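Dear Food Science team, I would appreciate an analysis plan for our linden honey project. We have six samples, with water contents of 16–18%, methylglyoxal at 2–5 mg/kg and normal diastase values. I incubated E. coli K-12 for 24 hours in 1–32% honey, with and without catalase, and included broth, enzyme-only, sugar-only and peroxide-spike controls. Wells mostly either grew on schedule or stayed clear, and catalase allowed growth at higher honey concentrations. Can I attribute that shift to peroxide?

Yes, provided your controls behaved. That interpretation becomes doubtful when honey carries hundreds of milligrams of methylglyoxal per kilogram, as manuka does. Catalase can blunt that compound's effect as well, and matched methylglyoxal controls are then needed. Your samples contain only traces, far too little to inhibit once diluted, so the standard reading applies.

Begin by checking that catalase neutralised the spike and that enzyme-only cultures grew like those in plain broth.

Because your growth is essentially all-or-nothing, work with minimum inhibitory concentrations. For each sample, take the lowest concentration preventing growth through 24 hours, first without catalase and then with it. Divide the second value by the first, and report that fold increase as evidence of peroxide-dependent activity. If everything grows with catalase, give the value as above 32% and the ratio as a lower bound. Confirm any single-dilution shift with replicates.

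Finally, compare inhibition that survives catalase with your sugar-only series. Anything beyond the sugar effect can be described as additional non-peroxide activity of unidentified origin.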